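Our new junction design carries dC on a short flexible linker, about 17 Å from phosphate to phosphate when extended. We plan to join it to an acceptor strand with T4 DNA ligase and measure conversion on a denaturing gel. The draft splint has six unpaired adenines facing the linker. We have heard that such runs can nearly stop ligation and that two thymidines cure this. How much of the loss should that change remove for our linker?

The recovery is known for dC on hexaethylene glycol (HEG) at a short junction at 20°C. There, six adenines give roughly 10 to 40 times less product than six thymidines, and two thymidines reach about 90% in six hours. Your linker needs its own measurement, which geometry can help you plan.

Product forms only when the tethered base reaches its partner beside the acceptor. Assume that the unpaired bases between the paired regions stay stacked in a helix. This is the likely reason long adenine runs fail, while thymidines loop out.

A spacer of n bases covers m = n + 1 steps. Each step rises 3.3 Å and turns 34.6° around a helix 20 Å across. The axial distance is therefore 3.3m, and the sideways chord is 20 sin(17.3° × m). These are perpendicular, so the span in ångströms is:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

One base spans about 13 Å, two span 19 Å and six span 29 Å, well beyond your linker. A starting estimate for the spacer span is 0.79 times the extended tether length. Here that is 13.4 Å, or one base.

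This calculation cannot predict yield. With HEG, thymidines are faster even at two bases, where both kinds should fit, so ligase binding or junction positioning may also matter.

Compare two- and six-base spacers of thymidine and adenine in duplicate at 2, 6 and 20 hours at 20°C. Use 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, 4 µM ligase and at most 33 µM ATP. Include mismatched splints, and quantify substrate, adenylate and product.

Keep two thymidines if they lead with good yield and reject mismatches. Otherwise, screen one to eight thymidines, starting with one, alongside two adenines. Choose the splint by its measured yield and mismatch rejection.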